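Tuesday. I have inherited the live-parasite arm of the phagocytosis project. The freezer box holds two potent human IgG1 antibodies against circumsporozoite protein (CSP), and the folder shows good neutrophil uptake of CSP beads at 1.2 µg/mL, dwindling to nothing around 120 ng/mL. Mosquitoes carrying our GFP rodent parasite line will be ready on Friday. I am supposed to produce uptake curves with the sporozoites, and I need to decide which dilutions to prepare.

I should start where the beads give out and work down: 120, 24, 4.8, 0.96, 0.19 and 0.038 ng/mL, plus a well without antibody. Beads can seriously undersell these antibodies, and single-digit ng/mL can be plenty for live sporozoites. Copying the bead doses would probably overshoot and could mix killing with phagocytosis.

The true midpoint is not established, so Friday is for finding it. If everything is high, I will dilute further. If the curve is still climbing at 120, I will add higher doses and check that the parasites survive them.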